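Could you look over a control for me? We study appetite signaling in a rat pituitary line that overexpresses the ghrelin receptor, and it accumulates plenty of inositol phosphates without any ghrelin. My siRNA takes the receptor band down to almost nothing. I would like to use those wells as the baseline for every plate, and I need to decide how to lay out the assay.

Use receptor-negative or knockout cells for the baseline, and treat the siRNA wells as an experimental group. A receptor with strong constitutive activity can behave as though it has a large reserve, so a trace too faint to blot may still signal well. Subtracting those wells would discard real activity. With US28, the working expectation is that a tenth of the protein sustains about half the signal. That figure may not transfer to your receptor, so run several siRNA doses and plot background-corrected inositol phosphates against the protein remaining.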